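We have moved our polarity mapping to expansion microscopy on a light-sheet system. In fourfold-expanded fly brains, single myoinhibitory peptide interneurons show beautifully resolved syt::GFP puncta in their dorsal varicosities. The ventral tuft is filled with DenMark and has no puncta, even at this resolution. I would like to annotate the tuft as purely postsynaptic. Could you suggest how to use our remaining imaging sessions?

Spend them on nsyb::GFP with peptide immunostaining. In peptidergic cells, syt::GFP can mainly follow dense-core vesicles, and expansion cannot reveal clear vesicles that carry too little reporter. Your dorsal puncta may simply be peptide stores, so they do not validate the empty tuft.

If the tuft has nsyb::GFP puncta without peptide, annotate it as probably mixed. Confirm by electron microscopy, looking for clustered clear vesicles opposite a postsynaptic thickening, since the evidence for this reporter preference is narrow. If both reporters are absent, input is reasonable. Meanwhile, leave output unresolved.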